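When a nanobody, a small antibody fragment, binds a purified receptor but won't stain intact cells, it is easy to decide that it recognises the receptor's inner face. That can be wrong. Some bind the outer face, but only with a particular drug in place, and they can make contact with the drug itself.

Here is another misleading blank. Coat beads with the malaria parasite's surface protein, and dilute an antibody until white cells stop eating them. That dose can still work well on live parasites, perhaps because their crowded coat engages antibody better, perhaps because they are handled differently. What connects these cases is a pattern: leave out some of the context, and real activity can slip below detection.

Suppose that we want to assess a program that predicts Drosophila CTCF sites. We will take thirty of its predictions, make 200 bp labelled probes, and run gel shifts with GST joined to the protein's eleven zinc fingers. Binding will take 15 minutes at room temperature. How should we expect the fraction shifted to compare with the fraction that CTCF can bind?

Ask yourselves what context is absent. The fingers represent CTCF as the beads represented the parasite, and the rest of the protein, like the drug, may be needed for some pairings and not for others. So expect any error from this choice to run low, making us blame the program for correct predictions. The isolated fingers are in fact known to miss genuine sites. Lost contacts or poorer folding could explain it, and the evidence is too thin to give you a miss rate.

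That means we can't correct the number afterwards, and must change the protein. Screen with full-length GST-CTCF, which comes out of E. coli active. Start at 0.2 µg, about 1.7 pmol, and include a known site, an unrelated probe and GST by itself. A blank lane with the fingers settles nothing. Mark a prediction as unbound only when a titration of full-length protein shifts the known site and leaves that candidate where it was.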